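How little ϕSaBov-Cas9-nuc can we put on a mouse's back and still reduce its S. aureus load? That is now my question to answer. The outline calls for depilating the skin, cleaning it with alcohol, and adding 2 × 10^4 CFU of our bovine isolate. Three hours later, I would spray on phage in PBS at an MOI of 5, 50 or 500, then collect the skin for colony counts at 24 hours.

I need to change the application before I titrate anything. Sprayed liquid gives no detectable reduction even at my top dose, so I could spend all these mice on a flat curve. I should stir each dose into Dynarex hydrogel and swab it on. An MOI of 500, here 1 × 10^7 particles, does lower counts that way and can anchor the series. The lower doses become 1 × 10^6 and 1 × 10^5 particles, all in equal gel volumes and each matched with non-targeting phage in gel.

Why would the same particles work in one vehicle and fail in the other? Most likely it is because the spray dries. A bacterium dies only after making Cas9 and the guide itself, and a shortage of water probably holds that back. I can't rule out that swabbed gel covers better, prolongs contact or protects the phage, but it works in any of those cases.

I'll run the series in gel and report the lowest dose that reliably beats its control at 24 hours.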